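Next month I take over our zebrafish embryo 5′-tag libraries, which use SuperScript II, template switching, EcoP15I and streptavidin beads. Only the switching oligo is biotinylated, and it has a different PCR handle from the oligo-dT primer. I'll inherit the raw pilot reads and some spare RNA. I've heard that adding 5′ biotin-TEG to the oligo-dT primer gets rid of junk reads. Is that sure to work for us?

No, it isn't certain. In this kind of library made with PrimeScript II, bench experience is that an unmodified primer gives byproducts containing its own sequence and that 5′ biotin-TEG suppresses them. That benefit hasn't been established for our enzyme. Still, it's a good reason to look, and I can't assume that bead capture keeps primer products out.

First I'll search the pilot reads for stretches of the oligo-dT primer and its reverse complement. I need the files from before filtering, since the pipeline could discard the very reads I'm after. If matches are rare, our current primer stays.

If they're common, biotin-TEG is the first thing to try. I'll split one RNA sample between the plain and modified primers, using each version in both reverse transcription and the first PCR. Poly(A) ends can bind the beads once they're biotinylated, so the final amplification must run from the ligated adaptor and the switching oligo's handle.

If primer reads drop and usable tags hold up, I'll adopt the modified primer. Otherwise I'll turn to primer concentration, cleanup and size selection.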